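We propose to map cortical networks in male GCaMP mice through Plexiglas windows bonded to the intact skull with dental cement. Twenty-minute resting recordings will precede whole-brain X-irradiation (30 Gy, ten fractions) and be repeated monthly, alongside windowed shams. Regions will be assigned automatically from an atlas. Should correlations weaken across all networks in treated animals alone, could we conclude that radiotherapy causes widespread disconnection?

**Review**

My concern is that an optical element is treated between the two measurements being compared. Such comparisons credit the specimen with any change in the optics. In liquid crystal microscopy, for instance, the voltage that rotates the molecules also distorts the focus, and the distortion gets counted as rotation.

Your equivalent is the window, which this regimen can degrade once implanted. The effect is poorly documented and its mechanism unknown, but reduced signal-to-noise would weaken correlations everywhere. Sham windows would be spared. You could therefore obtain exactly this result from intact networks, or overstate a real injury.

Please irradiate before implantation, and replace the pretreatment recordings with a randomised, age-matched cohort given sham anesthesia. I suggest operating on both groups 7–14 days after the last fraction, adjusting this untested interval for scalp health and weight. Compare them around days 28, 56 and 84, and document raw fluorescence, reflectance and vessel sharpness at fixed settings at every session.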